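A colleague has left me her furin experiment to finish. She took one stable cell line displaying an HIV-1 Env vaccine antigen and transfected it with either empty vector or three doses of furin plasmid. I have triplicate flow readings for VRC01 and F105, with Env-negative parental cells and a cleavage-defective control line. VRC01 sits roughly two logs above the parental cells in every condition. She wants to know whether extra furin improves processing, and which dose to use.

The standard thing would be to plot VRC01/F105 against furin dose, so I'll start by asking whether both ends of that curve can be trusted. I remember that some properly cleaved Envs hardly stain at the CD4 binding site because glycan covers it, even though VRC01 neutralizes them. Their ratio is mostly noise, and expression has to come from an outside marker such as PGT121.

Her Env gives about a hundred times background with VRC01, with or without added furin. That kind of masking plainly isn't limiting this measurement, so I'll use the ratio.

For each replicate, I'll compute (VRC01 − parental VRC01)/(F105 − parental F105), then plot it by dose with the cleavage-defective line as a reference. I'll show the two raw signals underneath. Better processing should lower F105 while VRC01 stays fairly level. If the ratio climbs beyond replicate scatter, I'll recommend the smallest dose that reaches the plateau. Since antibody binding is indirect evidence, a routine gp120/gp160 blot of surface Env at that dose will finish the job.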